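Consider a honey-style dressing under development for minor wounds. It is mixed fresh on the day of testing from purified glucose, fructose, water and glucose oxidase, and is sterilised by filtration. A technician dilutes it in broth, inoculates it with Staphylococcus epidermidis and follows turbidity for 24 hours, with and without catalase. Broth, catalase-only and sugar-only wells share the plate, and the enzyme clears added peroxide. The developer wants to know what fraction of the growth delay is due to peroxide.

The usual analysis assigns whatever catalase removes to peroxide, and its weakness is that catalase can also lessen inhibition by methylglyoxal (MGO). In manuka products, this can inflate the peroxide estimate, and only a matched MGO preparation, tested with and without catalase, will expose the error.

The ingredient list settles the matter here. The dressing contains no manuka or added MGO, and its sugars have been neither heated nor aged. It has no meaningful source of MGO, so the usual analysis is appropriate and no extra series is needed.

Take the time at which each culture reaches 10% of the untreated maximum blank-corrected optical density. Its delay is that time minus the corresponding time in broth given the same catalase treatment. At each dilution, subtract the delay with catalase from the delay without it, then divide by the delay without it. This is the peroxide fraction. Cultures that never reach the threshold are recorded as over 24 hours and omitted from the arithmetic. The sugar-only wells show how much of any remaining delay is osmotic.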